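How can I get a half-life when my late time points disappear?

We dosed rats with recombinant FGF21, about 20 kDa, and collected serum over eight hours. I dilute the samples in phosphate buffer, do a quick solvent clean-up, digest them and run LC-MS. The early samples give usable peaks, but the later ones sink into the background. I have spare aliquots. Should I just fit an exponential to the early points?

Early points may reflect distribution rather than elimination, so try recovering the late ones first. Buffer salts can send small proteins into the pellet alongside albumin. Switch to pure water and 60% acetonitrile, since 50% leaves more albumin dissolved. Skip urea, as the solvent already partly denatures proteins.

Combine 60 µL of serum, 60 µL of water and 180 µL of acetonitrile. Sonicate for 10 minutes at 20 °C, spin for 10 minutes at 12,000 × g, and vacuum-dry the supernatant. Recovery is target-dependent, so compare intact FGF21 spiked before and after precipitation, then remeasure and fit.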